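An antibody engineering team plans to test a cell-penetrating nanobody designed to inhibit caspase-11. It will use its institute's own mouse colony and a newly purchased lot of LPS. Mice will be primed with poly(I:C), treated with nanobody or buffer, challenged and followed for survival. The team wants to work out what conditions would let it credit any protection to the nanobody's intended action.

The usual choice is a challenge that kills wild-type mice and spares most *Casp11*−/− mice. Its flaw is that such challenges also require TLR4, so interference with that receptor can mimic the intended action.

To derive a better choice, let W, T and C be the surviving fractions of primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. Taking each knockout as a model of complete blockade, inhibiting caspase-11 can gain about C − W, while blocking TLR4 can gain about T − W. Survival separates the two when T and W are both near zero and C exceeds W.

In one C57BL/6 colony and priming schedule, this condition is met at about 25 mg/kg LPS in PBS. Another colony or lot could shift the threshold, which leads to these steps.

1. Prime small, matched wild-type and *Tlr4*−/− groups with 10 mg/kg low-molecular-weight poly(I:C) intraperitoneally.
2. Seven hours afterward, inject 25 mg/kg LPS in PBS intraperitoneally. Microgram-per-kilogram challenges in Opti-MEM will not serve, since they too require TLR4.
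3. Apply humane endpoints and continue observing after 48 hours. TLR4 accelerates death even at this dose, so an early count overstates T.
4. If the *Tlr4*−/− group recovers, or both groups do, repeat with more LPS. If both reliably reach endpoints, even on different days, move on.
5. Check that *Casp11*−/− mice fare better than wild type. If no dose satisfies both requirements, survival cannot single out caspase-11.
6. Calculate group sizes for partial rescue. Expect C to be only about 0.25, and do not reduce the LPS to improve it.
7. Compare nanobody, buffer and an inactive nanobody variant in wild-type and *Tlr4*−/− mice.

Protection in animals without TLR4 rules out TLR4 blockade as the sole action. Credit caspase-11 when that protection is accompanied by binding or enzyme evidence for the target.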